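This method is for detecting purified Mycobacterium tuberculosis lipoarabinomannan (LAM) by sandwich ELISA with CS35 capture and A194-01 detection. Leaving LAM native costs signal: it takes about 8 to 10 times as much native LAM as base-deacylated LAM to saturate this assay. Judging the treatment on LAM coated directly onto polystyrene gives the opposite answer, as deacylation sharply lowers the CS35 signal in that format.

Roughly a third to a half of LAM's arabinan termini, the structures CS35 recognizes, carry succinate esters. These and other esters probably mask epitopes that base then exposes. However, base also strips the fatty acids from the lipid anchor, and another possibility is that this disperses aggregates into more separately capturable molecules. The loss on directly coated plates probably reflects poor adsorption without those fatty acids.

Deacylate the LAM in 0.25 N NaOH, keeping a mock-treated portion for comparison. A suggested starting point is two hours at 37 °C, followed by neutralization and desalting. Match the two portions by recovered carbohydrate so that handling losses do not distort the comparison.

One way to run the assay is to coat wells with CS35 at 10 µg/mL in PBS overnight at 4 °C, then block with 1% BSA for 60 minutes. Add twofold dilutions of LAM in PBS, starting at 12.5 ng/mL, for 90 minutes at room temperature. Detect with biotinylated A194-01 at 250 ng/mL, followed by streptavidin-HRP for 25 minutes and then TMB. If the curve does not shift, check recovery and confirm by HSQC NMR that the acylated arabinose cross peak near 4.85 ppm (¹H) and 79.2 ppm (¹³C) is gone.

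The gain holds across M. tuberculosis lineages for culture-derived LAM in buffer with this antibody pair. It describes saturation, so measure the detection limit separately if that is what you need. For other antibody pairs, lateral-flow tests, urine or serum, first titrate treated and mock-treated LAM in your own assay and matrix, and adopt the step only if it helps. Confirm any clinical benefit on real specimens, whose LAM could differ in ester content.

Keep LAM native when you must coat it directly on plastic, or when an antibody needs the anchor's fatty acids or an ester-containing epitope. Otherwise, for purified LAM in buffer with CS35 and A194-01, deacylate by default and assay by antibody capture.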